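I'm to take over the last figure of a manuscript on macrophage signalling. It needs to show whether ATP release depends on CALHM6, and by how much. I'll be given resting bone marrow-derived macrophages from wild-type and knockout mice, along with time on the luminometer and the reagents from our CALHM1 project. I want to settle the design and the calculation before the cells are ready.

A quick figure made with our CALHM1 protocol would wrongly suggest that CALHM6 contributes nothing. Brief calcium removal triggers CALHM1-dependent release, but a 20-minute chelation shows none that depends on mouse CALHM6. Inducing the protein with interferon-gamma doesn't rescue it. Perhaps too little channel is at the surface, or perhaps calcium removal is just a poor trigger. Neither explanation is established, and I don't need to choose, because these cells show CALHM6-dependent release during longer stimulation.

First, I'll seed each genotype, unprimed, at 150,000 cells per well in 48-well plates, using ordinary medium with its calcium.

Next, I'll add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mm-scale-free stock of ARL 67156 to a final 1 mM, all together. The last of these slows ATP breakdown. Both genotypes also need wells with the inhibitor alone, so that each has its own baseline.

Then I'll wait three hours. There must be no medium change, or I'd throw away the ATP I'm collecting.

After that, I'll read the supernatants by luciferase against nanomolar standards in matching medium. The number for the figure is:

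(stimulated wild type − wild-type control) − (stimulated knockout − knockout control).

I should expect baselines near 10 nM and a little over a doubling in wild type, with about three quarters of the rise depending on CALHM6. That is so little ATP that slight lysis could supply it. I'll compare LDH release as well, remembering that equal values rule out only gross differences.

The recipe works as a whole, and it isn't known which ingredients are dispensable, so I'll keep them all. It also can't show that ATP travels through the pore. I'll build the figure on the three-hour assay and call the result "CALHM6-dependent ATP release".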